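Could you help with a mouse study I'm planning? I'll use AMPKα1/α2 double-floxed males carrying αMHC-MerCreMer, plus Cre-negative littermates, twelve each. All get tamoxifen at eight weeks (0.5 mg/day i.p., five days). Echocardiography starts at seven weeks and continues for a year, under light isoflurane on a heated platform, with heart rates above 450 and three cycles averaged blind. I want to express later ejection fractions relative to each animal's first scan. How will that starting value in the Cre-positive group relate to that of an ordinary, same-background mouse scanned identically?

Your first scan comes a week before tamoxifen, so what matters is whether the uninduced genotype affects the heart. The floxed alleles should express AMPK essentially normally until recombined, which leaves two possibilities.

MerCreMer can leak without ligand. As a rough estimate, a few percent of cardiomyocytes or fewer might have undergone some recombination by seven weeks, and complete AMPK loss requires excision of all four alleles. Even if 2% of cells stopped contracting entirely, a proportional loss would take only about one point off an ejection fraction of 60%. AMPK-deficient cells still contract, so the real effect should be much smaller, against ordinary scan-to-scan variation of roughly three to five points.

The transgene could also burden the heart directly. However, the marked dysfunction associated with this driver follows tamoxifen-driven entry of Cre into the nucleus. Beforehand, the protein is largely held in the cytoplasm, and an appreciable deficit in young hemizygous mice is unlikely. Your dose, roughly 20 mg/kg daily, might cause a mild transient dip over the following weeks, which Cre-negative littermates would not control for, but it cannot affect a scan already taken.

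I would expect the Cre-positive starting ejection fraction to be essentially the same as that of an ordinary, age-matched male of the same background, roughly 55 to 70% under your conditions. It is a sound reference for later scans, and the Cre-negative littermates' seven-week values will give you a direct check.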